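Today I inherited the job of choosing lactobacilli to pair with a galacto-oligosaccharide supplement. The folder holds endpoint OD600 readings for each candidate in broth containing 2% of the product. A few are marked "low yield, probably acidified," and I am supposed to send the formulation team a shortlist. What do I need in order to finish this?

First I'll regrow the candidates at several concentrations from 0.2% to 2%, keeping inoculum and broth strength fixed. More oligosaccharide can mean less biomass, so I could be discarding a strain whose best yield is nearly twice its recorded one. I don't know whether lactobacilli behave this way, but plotting blank-corrected OD at about 72 hours against dose will tell me. It also tests that acid comment, since a simple acid ceiling would flatten the plot without turning it downward. I'll repeat each peak independently and build the shortlist from those values.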